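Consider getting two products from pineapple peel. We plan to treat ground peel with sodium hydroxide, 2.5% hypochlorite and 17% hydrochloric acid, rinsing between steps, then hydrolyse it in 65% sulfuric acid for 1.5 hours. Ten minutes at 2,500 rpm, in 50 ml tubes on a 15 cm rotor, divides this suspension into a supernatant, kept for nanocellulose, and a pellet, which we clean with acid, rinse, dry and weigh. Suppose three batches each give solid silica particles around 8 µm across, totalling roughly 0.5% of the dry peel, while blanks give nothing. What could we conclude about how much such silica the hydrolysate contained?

A silica body in the peel first meets sodium hydroxide, the step most able to dissolve it. Depending on concentration, temperature and time, some silica could leave in the rinses as silicate. That matters for estimating the original peel's content, but it happens before the hydrolysate exists. A surviving particle then passes through hypochlorite and hydrochloric acid largely unchanged, and spends 1.5 hours in sulfuric acid, which breaks down the surrounding cellulose while leaving silica essentially insoluble.

The particle next has to reach the bottom of the tube through a dense, viscous liquid, so a gentle spin might leave much of it with the nanocellulose. At 2,500 rpm and 15 cm it experiences about 1,050 g. Taking rough densities of 2.0 g/ml for the silica and 1.55 g/ml for undiluted 65% acid, with a viscosity near 8 mPa·s, Stokes' law gives about 2 mm per second for an 8 µm sphere. It crosses a 10 cm column in about a minute, allowing for the weaker field near the top.

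Suspended cellulose would have to slow it about tenfold, or form a gel, to cause substantial loss. That is unlikely in a well-hydrolysed suspension that separates into supernatant and pellet, and any dilution would speed settling. Particles below roughly 2 to 3 µm would be incompletely collected, but they are outside the size class in question. During cleaning and drying, the pelleted particle remains insoluble and loses little beyond adsorbed water, while the empty blanks argue against silica from reagents or vessels.

The hydrolysate therefore contained about as much of this silica as was recovered, roughly 0.5% of the dry peel mass, or 5 mg per gram, apart from small handling losses. Few 8 µm particles should remain in the supernatant. The figure does not cover much finer or dissolved silica, or the peel's total silica.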